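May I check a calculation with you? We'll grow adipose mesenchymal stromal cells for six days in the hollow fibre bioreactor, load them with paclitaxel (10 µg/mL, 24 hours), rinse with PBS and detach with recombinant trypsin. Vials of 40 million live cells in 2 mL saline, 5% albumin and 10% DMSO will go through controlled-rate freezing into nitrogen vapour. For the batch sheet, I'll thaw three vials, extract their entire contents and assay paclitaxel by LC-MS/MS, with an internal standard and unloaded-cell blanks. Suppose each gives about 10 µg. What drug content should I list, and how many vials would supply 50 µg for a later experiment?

The obvious reading is 10 µg per vial, which makes five vials for 50 µg. Spread over 40 million cells, that's 0.25 pg per cell, a plausible load for a lipophilic drug that binds microtubules.

What could undo that? I'd wonder about paclitaxel leaking out during freezing and thawing, since some cells will be damaged, and albumin and DMSO both help hold the drug in solution. But anything that leaks is still in the vial, and you're extracting the entire contents. Leakage would only matter if you discarded the liquid or claimed that all the drug was intracellular. Losses during rinsing and detachment are already accounted for, because you're measuring the finished, thawed product. The internal standard corrects for extraction losses and ion suppression, and the unloaded cells cover interference.

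So the simple calculation holds. List about 10 µg total paclitaxel per 2 mL vial (5 µg/mL), measured after thawing in three vials, with 40 million live cells at filling. Five vials, used whole, will supply about 50 µg.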